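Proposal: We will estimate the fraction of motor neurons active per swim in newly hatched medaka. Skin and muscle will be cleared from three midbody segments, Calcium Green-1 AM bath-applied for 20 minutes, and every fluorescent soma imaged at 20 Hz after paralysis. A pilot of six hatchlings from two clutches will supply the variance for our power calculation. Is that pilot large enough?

Review: The denominator here is whatever takes up dye, and the surgery helps decide that. When cells can collect a label through their own distant projections, the tissue around their cell bodies may be what keeps their neighbours unlabelled. Removing it can both sever the intended route and open an indiscriminate one.

In larval zebrafish, dye placed on muscle labels mainly motor neurons, probably by entering their axons. If medaka are similar, your dissection could lose motor neurons and add interneurons. You would be estimating the variance of a mixed population, which no increase in sample size would repair.

Zebrafish need only be skinned for most local motor neurons to load, with about one dyed cell in twenty off target. That rests on limited evidence with a proxy dye, so test it in medaka first. Anesthetize the hatchlings, peel the midbody skin on both sides, and bathe the intact muscle in 50 µg/mL dye for a full hour in the dark, then wash thoroughly. If you can obtain a motor neuron GFP line, load it identically with Rhod-2 AM, and count both GFP cells containing dye and dyed cells lacking GFP. If coverage is high and stray labelling rare, run the variance pilot with Calcium Green on that preparation.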